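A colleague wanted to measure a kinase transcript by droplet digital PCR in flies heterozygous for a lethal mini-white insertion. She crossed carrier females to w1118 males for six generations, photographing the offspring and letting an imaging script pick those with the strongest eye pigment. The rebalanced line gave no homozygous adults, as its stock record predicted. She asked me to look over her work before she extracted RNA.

Picking the strongest pigment is customary, but it can retain an unlisted second insertion while a paler, intended one recombines away. Both may be homozygous lethal, so missing homozygotes prove little. She should repeat the crosses, breed every shade separately, and choose by PCR with one primer in the transposon and one in the flanking kinase gene. Digital PCR of the transcript cannot replace that check. True heterozygotes may lose only a quarter of their mRNA, and a wrong line can also differ from wild type, even exceeding it.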